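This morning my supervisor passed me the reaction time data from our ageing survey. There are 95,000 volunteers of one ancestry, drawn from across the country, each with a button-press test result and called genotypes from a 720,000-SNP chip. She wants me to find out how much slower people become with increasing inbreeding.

F_UNI would be quickest, but the likely culprits are rare recessives, and fortuitous homozygosity at common SNPs says little about them. In volunteers this outbred, that noise could hide much of the effect, leaving me only about var(F_ROH)/var(F_UNI) of the slope.

Instead I'll compute F_ROH by adding up autosomal homozygous runs over 1,500 kb and dividing by 3,000,000. Then I'll regress reaction time on it, adjusting for age, sex and ten principal components. Others' experience is mixed, so I'll also model both measures together and see whether F_ROH really carries the signal.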